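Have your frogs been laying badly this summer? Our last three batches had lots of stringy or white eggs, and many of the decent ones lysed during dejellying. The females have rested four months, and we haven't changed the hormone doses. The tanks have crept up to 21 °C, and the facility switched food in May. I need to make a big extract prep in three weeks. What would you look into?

I don't keep frogs myself, but summer slumps are widely reported, and I'd look at your tank temperature first. Assuming these are Xenopus laevis, 21 °C is on the warm side for good eggs. Bring them down to 17 to 18 °C by about a degree a day, and log the temperature to catch afternoon peaks. Start now, because recovery can take weeks to months.

The food is my second suspect, since oocytes develop over months and a May change could be showing up now. Compare body weights with earlier records, check that the frogs are eating, and return to the old diet if possible. Also test ammonia, nitrite, nitrate, pH and conductivity, and ask whether the water treatment changed. If another group has cooler tanks on the same food, their eggs are your quickest way to separate diet from temperature. Four months of rest is enough, and I'd leave the hormone doses alone.

The lysis probably reflects fragile eggs, but make the 2% cysteine fresh, adjust it to pH 7.7 to 7.8, and swirl gently. Wash as soon as the eggs pack closely, usually after about five minutes. Have females lay individually in 1x MMR or your usual laying saline at 16 to 18 °C, and keep your buffers equally cool. Dejelly a small sample of each clutch first, and reject any that are stringy, lyse or contain more than about 5 to 10% white eggs, because one bad clutch can spoil the pool.

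Three weeks may be too short for the colony to recover, so arrange a backup today. Proven females from a healthy colony are best, as newly shipped frogs need at least a couple of weeks to settle and may face quarantine. At two weeks, induce two or three of yours and test a small extract in your real assay. If it works, induce about 50% more females than usual so you can be selective. Otherwise, use the backup frogs or postpone the big prep.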